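Watch female fruit flies walk differently from males in a shallow arena, and you might put it all down to sex. Yet lowering the lid from three millimetres to two alters their paths even though they still walk freely, and it alters the females' more, probably because they are bigger.

Cell biologists meet a similar surprise when they push tiny probes into nuclei. Withdraw a sharpened cylinder, and a dye reporting membrane tension holds steady or falls. Withdraw a pyramid, and the signal rises, probably from renewed stress. The physics differs, but in both fields a modest change at a confining or contacting surface has a disproportionate effect.

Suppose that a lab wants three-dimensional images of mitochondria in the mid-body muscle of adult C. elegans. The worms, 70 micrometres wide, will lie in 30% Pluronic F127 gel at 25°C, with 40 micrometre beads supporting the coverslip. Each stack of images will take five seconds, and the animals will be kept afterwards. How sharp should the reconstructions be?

Once more, a single dimension governs how an animal meets a surface, and being nearly right may not be enough. The coverslip is the worm's ceiling and, like the probe, determines how its body is loaded. With too little grip, the worm will creep between slices, distorting healthy mitochondria. The fly researcher raises the lid to free movement, but this microscopist needs to lower it.

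How far is something only measurement can tell. Uncompressed adults can move about 120 micrometres per stack, and these beads may still leave about 24, so expect smearing. Beads of 30 micrometres flatten the worms to just under half their width and can cut movement to one or two. Adults tolerate that well for ten minutes, whereas 15 micrometre beads burst them. Since not every lab gets the same result, mount with 30 micrometre beads and follow a mid-body landmark at five-second intervals in several worms before collecting stacks.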